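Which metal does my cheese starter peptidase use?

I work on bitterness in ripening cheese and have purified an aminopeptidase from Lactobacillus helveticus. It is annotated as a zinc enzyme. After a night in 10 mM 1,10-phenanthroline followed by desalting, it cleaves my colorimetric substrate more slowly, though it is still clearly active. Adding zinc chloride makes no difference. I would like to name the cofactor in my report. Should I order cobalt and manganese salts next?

Keep zinc on your list. You have not yet shown that your treated protein can reload any metal, and that can depend on the chelator.

Plenty of zinc enzymes recover from phenanthroline, but there are exceptions. The peptidase domain of collagenase T uses zinc, yet after overnight phenanthroline it responds to neither zinc, calcium nor the two combined. After EDTA it does recover, though only when given both. Labs have had mixed results, and none of this is established for your peptidase, so find out directly:

1. Start from fresh enzyme. Set up a 10 mM EDTA tube, a 10 mM phenanthroline tube and a mock, with matched pH and solvent, and refrigerate overnight.
2. Desalt all three into buffer with no added metals.
3. Split each into unsupplemented, zinc, calcium and zinc-plus-calcium portions, making twelve in all. Begin with 10 µM ZnCl₂ and 10 mM CaCl₂ for half an hour at 4 °C. That zinc dose suits concentrated Tricine, which binds zinc, so titrate it for your own buffer.
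4. Measure initial rates with the same supplements in the assay. Use triplicates and repeat on another day, because scatter can hide or mimic small effects.
5. Assay an extra EDTA-treated portion with 1 mM EDTA present. This can give a lower baseline than further rounds of stripping.
6. Calculate percent recovery as 100 × sample rate / rate of mock given both metals. Plain mock may have lost metal during purification, which would flatter your recovery.
7. Adopt the chelator that gives the best recovery, and interpret the metal requirements from those samples.

Your leftover activity is not alarming. Even overnight chelation can leave a good deal, so a successful rescue may be only a few-fold.

If zinc, alone or with calcium, works after EDTA, your earlier negative points to the phenanthroline treatment. If nothing works after either chelator, the question remains open, and elemental analysis of untreated protein is a sensible next step.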